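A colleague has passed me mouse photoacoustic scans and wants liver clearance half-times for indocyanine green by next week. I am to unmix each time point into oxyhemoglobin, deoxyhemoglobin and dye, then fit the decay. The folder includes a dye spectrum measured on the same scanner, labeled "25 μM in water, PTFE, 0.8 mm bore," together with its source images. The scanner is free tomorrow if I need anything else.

Every half-time depends on that reference. If its shape is wrong, unmixing can trade signal between dye and hemoglobin and distort the decay. Using the same scanner doesn't protect me, because aqueous ICG binds to PTFE and appears to aggregate. The file may describe a wall coating, about 20 nm redder than the solution and with less difference between its bands. That number has little evidence behind it, so sliding the curve back is out.

I'll open the source images today and look for a ring. Tomorrow I'll establish the cause.

1. I'll bring copper and nickel sulfate to the dye's peak absorbance and run all three in cuvettes. For copper, about 100 mM gives an optical density of 1 per centimeter at 810 nm.
2. I'll image those solutions and water side by side, in matching tubes with comparable light.
3. I'll examine the slices before outlining anything. Hollow ICG with solid sulfates implicates the wall, while uniformly hollow absorbers implicate bandwidth or reconstruction.
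4. I'll take S(λ) as the background-subtracted mean of lumen and wall together.
5. Using copper's cuvette absorbance A, I'll calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ).
6. I'll test nickel against its cuvette curve, since copper is forced to agree. If nickel passes and ICG fails, I should be looking at the sample and its tube.

A ring plus a shift disqualifies the supplied reference. It will be tempting to keep it because albumin-bound ICG in blood also peaks near 800 nm, but a shared maximum doesn't establish a shared shape.

For a replacement, I'll try a serum-like medium, in different tubing if necessary, and check for residue by rinsing and imaging again. Neither change is guaranteed to work. I'll start unmixing once the tube appears filled and its spectrum agrees with that very solution's cuvette measurement.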